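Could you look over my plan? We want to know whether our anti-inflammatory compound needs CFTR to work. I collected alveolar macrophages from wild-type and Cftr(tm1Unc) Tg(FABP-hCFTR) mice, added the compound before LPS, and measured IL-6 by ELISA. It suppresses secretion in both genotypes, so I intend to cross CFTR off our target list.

Keep CFTR listed for now. This strain's supposedly intestinal human transgene is also expressed in macrophages, reportedly including alveolar ones, so your compound may have encountered CFTR in both cultures. Whether that protein is functional remains unproven.

First, obtain Cftr-null mice without the rescue transgene, plus wild-type littermates. Next, test DNase-treated RNA from their lavaged macrophages by RT-PCR for both human CFTR and the disrupted mouse region, with positive controls for each species. Once the null cells prove negative in both assays, repeat the treatment. Suppression that persists then supports CFTR independence.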